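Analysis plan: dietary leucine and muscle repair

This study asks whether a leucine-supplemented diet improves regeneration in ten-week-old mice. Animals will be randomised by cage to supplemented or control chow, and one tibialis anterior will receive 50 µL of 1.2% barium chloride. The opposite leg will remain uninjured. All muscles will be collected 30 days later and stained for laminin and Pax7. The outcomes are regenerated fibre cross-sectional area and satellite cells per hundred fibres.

Injection volume becomes a concern when satellite cells are sorted, or their first division is timed, within about two days of injury. In that window, 50 µL depletes them heavily and holds back division, making 10 µL preferable. Here, all tissue is collected on day 30. Proliferation is similar between these volumes by about day four, and satellite cell behaviour is similar at a month. We will therefore keep 50 µL, which provides the widespread fibre damage this comparison needs.

1. An operator unaware of diet will inject under anaesthesia with analgesia, using a microsyringe and 30-gauge needle. The solution will be released along the muscle during slow withdrawal, followed by a short pause.

2. On day 30, both muscles will be weighed, frozen and sectioned transversely at three matched levels. Slides will be coded before staining.

3. Injury coverage will be recorded as centrally nucleated fibres divided by all fibres. Criteria for a failed injection will be fixed before decoding, and every exclusion will be reported.

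4. Laminin outlines will provide the areas of centrally nucleated fibres. Folded or obliquely cut regions will be omitted, and each mouse will contribute one median value.

5. Satellite cell abundance will be calculated as Pax7-positive cells beneath the basal lamina divided by fibres counted, multiplied by 100. Raw counts will accompany this ratio.

6. Each outcome will be analysed with diet as a fixed effect and cage as a random effect. We will report differences with 95% confidence intervals. Uninjured legs will show whether diet also changes muscle in the absence of damage.

No reduced-volume pilot or allowance for early cell loss is needed. The results will be read in the ordinary way, as effects of diet on muscle repair at one month, without drawing conclusions about the speed of initial activation.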